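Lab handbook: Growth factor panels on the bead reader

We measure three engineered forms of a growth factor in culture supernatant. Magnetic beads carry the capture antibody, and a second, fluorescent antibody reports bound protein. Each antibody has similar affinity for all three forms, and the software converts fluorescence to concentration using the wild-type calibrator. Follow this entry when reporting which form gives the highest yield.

1. Calibrate each form against itself, purified from the same host and process and quantified by A280. Readings can otherwise be about fourfold wrong, possibly because capture reshapes the detector's distant epitope. Single-antibody affinities never test captured protein.
2. Run all dilution series together in medium, and calculate r = concentration read against wild type / known concentration. Linearity alone misses constant bias.
3. Divide earlier readings by r only if it holds across dilutions, since one factor cannot fix a changing error.
4. Rank yields afterwards, because the bias can run either way.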